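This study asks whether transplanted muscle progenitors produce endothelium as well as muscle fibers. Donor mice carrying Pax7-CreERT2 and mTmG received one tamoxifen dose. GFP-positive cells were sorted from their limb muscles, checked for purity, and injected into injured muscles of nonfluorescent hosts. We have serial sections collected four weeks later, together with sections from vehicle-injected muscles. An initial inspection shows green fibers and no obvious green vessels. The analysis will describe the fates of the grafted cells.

The donor cells were sorted for GFP before injection, so the graft consists of cells that had already recombined. The change is permanent and inherited, making recombination in the population of interest effectively complete.

A single pulse with mTmG would otherwise deserve caution. When cells are traced in place under limited Cre activity, Rosa26 reporters can differ more than tenfold in yield. With Wnt2-CreERT2, the fainter R26R-EYFP marks many more cells, and mTmG can leave a real descendant population dark. Excluding a fate then requires a reporter comparison. Here, inefficient recombination would only have reduced the number of cells available to inject, so we will use standard marker scoring with the existing reporter.

1. We will sample sections at regular intervals through each graft and its margins, starting at a random position.
2. We will stain for GFP, nuclei, and CD31, and use laminin on adjacent sections to outline fibers. Vehicle-injected muscles will set the background threshold.
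3. A reader unaware of treatment will score confocal stacks, distinguishing capillaries from the green fiber membranes they touch. Any candidate donor endothelial cell will need confirmation with nuclear ERG staining.
4. For each host, we will divide GFP-positive endothelial cells by all endothelial cells examined within the graft region. Green fibers will be counted separately as evidence of engraftment, because each contains many nuclei.
5. We will treat the host as the unit of replication and report individual values, donor preparations, and total cells examined.

If well-engrafted muscles contain no confirmed green endothelium, we will conclude that the grafted cells produced muscle without a detectable endothelial contribution at four weeks. This conclusion will apply to the sorted cells under these transplant conditions, with sensitivity set by the amount of tissue examined.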